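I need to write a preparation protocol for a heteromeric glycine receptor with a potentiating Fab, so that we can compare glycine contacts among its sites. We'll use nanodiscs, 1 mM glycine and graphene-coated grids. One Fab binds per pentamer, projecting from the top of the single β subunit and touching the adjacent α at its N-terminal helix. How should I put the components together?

Misaligning such similar subunits is the obvious hazard, but a single projecting Fab should mark the orientation well. Less obviously, I'm combining a ligand that gets enclosed with a protein that encourages enclosure. If the encouragement comes too soon, the cavity may be capped while still unfilled, and a nudge at one end of a rigid domain can move a cap at the other.

The Fab touches two subunits, each with its own loop C, so I have two pockets to watch. If they came out short of glycine, I could mistake an accident of mixing for a real difference among sites.

A potentiator that precedes agonist seems able to shut a contacted subunit's pocket from afar, leaving it empty at ordinarily saturating concentrations. That comes from sparse GABAA evidence, so here I can only suspect it. My protocol will call for a timed incubation in 1 mM glycine, with Fab added afterwards, plus a matched Fab-first sample as the test. With no symmetry imposed, I'll threshold each map on glycine at the uncontacted subunits, then look at the two suspect pockets and check that their side chains are as sharp. Closed pockets lacking glycine only after Fab-first mixing would point to exclusion, and I'll take the contact comparison from the glycine-first map.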